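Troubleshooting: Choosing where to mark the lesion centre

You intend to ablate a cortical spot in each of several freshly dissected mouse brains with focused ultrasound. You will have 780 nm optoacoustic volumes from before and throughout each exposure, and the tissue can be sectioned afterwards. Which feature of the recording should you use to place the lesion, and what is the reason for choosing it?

Look for signal that rises and then sinks before the exposure ends. The core behaves this way, while adjacent tissue tends to level off and may gain more, making peak gain unreliable. Coagulation might scatter light away from the core, or cavitation or mechanical disruption might lower the signal, but the cause is unsettled.

Average relative changes in focus-shaped shells, fit exponential heating curves to the exposure period, and flag real rises that are cut short. Expect a crude, often small estimate. Because laboratories disagree, section lesioned and gently heated sites, and use this approach if only the lesioned ones turn down.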